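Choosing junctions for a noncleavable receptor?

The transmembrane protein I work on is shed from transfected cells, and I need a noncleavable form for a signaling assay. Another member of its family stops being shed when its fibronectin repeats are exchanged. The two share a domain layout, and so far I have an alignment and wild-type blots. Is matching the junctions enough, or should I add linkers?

**Best answer:** Locate your protein's cleavage site before choosing junctions, because shared architecture does not guarantee shared protection. In cell culture, Robo1's protective Frazzled swap fails to protect Robo3 and costs it detectable binding to RPTP69d, a partner that elevates its surface abundance. Other junctions might behave differently, so test yours.

Tag both ends, size deglycosylated fragments against truncations, and edit only around the cut. Demand less released ectodomain and lower fragment/(fragment + full-length) at equal expression. Also verify ligand binding, partner binding, and partner-dependent surface levels. Otherwise, lost regulation could masquerade as a shedding requirement.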